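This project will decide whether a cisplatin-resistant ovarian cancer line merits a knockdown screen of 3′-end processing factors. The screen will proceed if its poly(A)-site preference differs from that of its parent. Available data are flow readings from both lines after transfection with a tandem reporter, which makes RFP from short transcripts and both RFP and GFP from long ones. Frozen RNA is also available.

**Primary measurement.** The decision will rest on genomically integrated reporters. Transient transfection can conceal a difference between lines, so the existing readings could wrongly cancel the screen. Correct responses to site strength or a cleavage inhibitor would not remove that risk.

**Samples.** We will integrate a doxycycline-inducible reporter with piggyBac, and separately a control without the proximal site, making three independent pools per construct per line. Selection will last about two weeks, until an unselected culture given no transposase no longer fluoresces on induction. Pools will then be induced together for 48 hours.

**Analysis.** Each pool's score will be its median log2(RFP/GFP) among RFP-positive cells, minus that line's control value. Higher scores indicate greater proximal usage. Confidence intervals will treat pools as replicates.

**Decision.** We will proceed if the scores differ in the same direction as endogenous isoform ratios, measured in the frozen RNA by a multigene RT-qPCR panel that includes intronic sites. This check is required because the benefit of integration has been examined in very few lines.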